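A hasty reader of infrared reflectance would conclude that a wheat leaf is wetter underneath than on top. Yet a leaf has only one bulk water content. Its faces probably differ in structure or composition, which also affect reflectance. Any index fed by a second trait can flatter the samples that have more of it.

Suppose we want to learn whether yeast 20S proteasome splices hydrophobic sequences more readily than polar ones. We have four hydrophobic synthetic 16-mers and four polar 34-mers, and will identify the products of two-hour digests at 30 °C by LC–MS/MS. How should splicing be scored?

Like the leaf faces, these groups differ in a second trait, here length, which could enter the obvious index, the spliced share of unique products. In constitutive proteasome digests, that share tends to fall with length despite the extra possible pairings. Products keeping a substrate end are about half spliced, and internal ones about 13%, probably because end fragments arise from a single cut and are plentiful. If yeast follows suit, hydrophobicity will be credited with an effect of shortness.

Score terminal and internal products separately, counting as terminal anything containing the first or last residue. A gap due only to ends should disappear within each class. Base the answer on internal products, lengthening the 16-mers if these are scarce.

Digested synthesis impurities can also imitate splicing, especially with hydrophobic substrates, and enzyme-free controls miss them. Discard products sharing junctions with faulty precursors in the undigested stock, and confirm key products using an independent synthesis.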